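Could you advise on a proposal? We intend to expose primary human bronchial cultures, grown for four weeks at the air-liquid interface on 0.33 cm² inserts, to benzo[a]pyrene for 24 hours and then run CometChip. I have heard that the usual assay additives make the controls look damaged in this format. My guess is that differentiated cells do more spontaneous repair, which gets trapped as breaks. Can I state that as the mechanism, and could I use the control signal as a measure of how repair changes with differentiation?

You can state the effect, but present your mechanism only as a hypothesis. In these cultures, 1 mM hydroxyurea with 10 µM cytarabine (AraC) increases DNA damage in vehicle controls. Trapping of spontaneous repair is a plausible but unproven explanation. The link to differentiation is also unsettled. Monolayers of the same cells appear to tolerate the recipe, but that contrast is less secure, and the formats differ in medium, inhibitor delivery and harvest too. The control signal therefore cannot serve as a measure of repair during differentiation.

Your exposure experiment can go ahead without settling the cause.

1. Put 0.25 mM hydroxyurea and 2.5 µM AraC in the basal medium for the entire 24 hours. This is the change that matters most. It reveals the adduct damage without adding cytotoxicity of its own.
2. Apply benzo[a]pyrene apically in 25 µL of buffered saline with 0.5% DMSO. On your inserts, about 7.5 µg/mL delivers 0.57 µg/cm², roughly where a response begins. Expect nothing clear at 0.23 µg/cm² or less, and expect cytotoxicity at 1.14 µg/cm² with inhibitors.
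3. Give each arm its own vehicle control, because background still climbs in some runs. Plan on about 20% tail DNA with the inhibitors and 10–20% without.
4. Keep the inhibitors in the main experiment even though omitting them gives cleaner controls. Without them, benzo[a]pyrene looks negative across this dose range.
5. For a new donor or medium, first run a short titration around the lower pair, including no inhibitors, with vehicle and 0.57 µg/cm². Require a clear response, no added cytotoxicity and controls no higher than 20–30%.

In the proposal, write that you use quarter-strength inhibitors because the standard concentrations raise background in these cultures, and remove the aim that treats background as a repair measurement.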